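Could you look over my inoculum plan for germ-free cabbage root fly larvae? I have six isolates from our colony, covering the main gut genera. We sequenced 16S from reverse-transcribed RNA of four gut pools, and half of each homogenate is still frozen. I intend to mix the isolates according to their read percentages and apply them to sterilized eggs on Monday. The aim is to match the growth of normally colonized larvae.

Sequence DNA from the frozen halves first. Because rRNA per cell varies, RNA can exaggerate the leading genus or favour another, and the right strains in the wrong ratios can give lower survival than no bacteria.

Divide each member's mean DNA abundance by the total for all six, then mix suspensions of equal viable density in those proportions.

Evidence for this default is limited and labs' findings are mixed, so check larval survival and weight in replicate dishes against both germ-free and natural-community controls.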